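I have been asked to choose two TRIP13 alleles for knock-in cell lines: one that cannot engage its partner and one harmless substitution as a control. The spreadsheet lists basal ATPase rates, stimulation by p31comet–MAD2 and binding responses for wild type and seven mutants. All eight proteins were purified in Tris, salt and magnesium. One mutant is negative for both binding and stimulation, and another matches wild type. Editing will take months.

Before ordering guides, I need to know whether those labels belong to the alleles or to these preparations. An AAA-ATPase purified without nucleotide can appear to lose an interaction, and a real defect can also stay hidden. Both of my choices could be wrong. The two negative assays used the same stock, so their agreement does not settle it, and a few minutes in ATP would be no dependable reset.

I will regrow all eight, halve the cells before lysis, and purify with either no added nucleotide or 1 mM ADP throughout. After Bradford measurements and matching final ADP across assays, I will repeat basal rates, rates with saturating partner, binding and release. Each mutant gets compared with similarly purified wild type, across independent preparations.

My binding-defective allele should fail both ways, and my control should look normal both ways. Anything that switches is a poor choice for either role.

The precedent is a single enzyme, and I cannot say which preparation better reflects cells. I will check the finalists by transient complementation before we edit.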